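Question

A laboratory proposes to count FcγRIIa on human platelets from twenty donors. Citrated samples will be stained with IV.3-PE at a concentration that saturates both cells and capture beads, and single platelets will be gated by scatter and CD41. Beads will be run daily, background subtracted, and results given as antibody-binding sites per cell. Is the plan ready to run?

Model answer

Counting demands excess antibody, which can spill onto proteins resembling the intended one and inflate the total. That requires such a protein on the measured cells. On basophils, saturating IV.3 can bind abundant FcγRIIb, which is why each measurement tube is pre-blocked with unlabelled aglycosylated 2B6. Reports of that effect vary between laboratories, and anyone counting those cells should check it.

Platelets, however, lack FcγRIIb. The gate excludes the leukocytes that carry it, so their staining cannot enter the result, and 2B6 would have nothing relevant to cover. The plan is ready. The laboratory should stain at saturation, fit log bead capacity against log fluorescence, convert the platelet signal, subtract the converted background and report binding sites as proposed.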